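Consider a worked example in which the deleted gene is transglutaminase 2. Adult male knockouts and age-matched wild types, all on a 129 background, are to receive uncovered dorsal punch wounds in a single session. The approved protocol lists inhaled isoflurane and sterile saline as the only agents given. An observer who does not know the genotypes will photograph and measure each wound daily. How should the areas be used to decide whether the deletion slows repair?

The standard comparison of closure curves is appropriate. That comparison becomes misleading when bupivacaine is injected at the wound site. In mice of this kind, the drug slows closure for about five days and can conceal the knockout's delay, even though both genotypes receive the same dose. Results differ between laboratories, so investigators whose protocols include it should test it against saline in their own model and compare genotypes without it.

These animals receive only isoflurane and saline. However bupivacaine produces its effect, it cannot do so in a mouse that is never given it, and the curves can be read in the ordinary way.

For each wound, calculate the fraction remaining open as that day's area divided by the day 0 area. Plot this fraction against time, and take each mouse's area under the curve for days 0–5 and for the full course. Compare the genotypes on both summaries, with confidence intervals. Run the protocol as written, and interpret reliably larger values in the knockouts as slower repair.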